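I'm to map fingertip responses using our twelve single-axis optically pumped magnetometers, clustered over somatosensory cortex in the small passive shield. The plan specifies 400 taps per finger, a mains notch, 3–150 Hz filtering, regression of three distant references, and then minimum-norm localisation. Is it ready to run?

The cleaning stops early, which preserves amplitude but also preserves whatever background the references miss. When background dominates, a correction can sacrifice much of the signal and still pay, provided it takes a larger share of the noise.

The candidate here is homogeneous field correction (HFC), which subtracts fields uniform across the array. Over so small a patch, that includes some brain field. Yet for median nerve responses, omitting it lowers the signal-to-noise ratio (SNR) and displaces the source maximum. I suspect my finger maps would suffer too.

So I'll amend the plan, accepting that HFC may halve sensor amplitudes while improving the maps. I'll drop bad channels, regress the references, apply first-order HFC to both data and lead field, and invert at rank nine if all twelve channels survive. Then I'll rerun the same trials without it. HFC stays if SNR improves across participants and the maximum lies plausibly near the central sulcus.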